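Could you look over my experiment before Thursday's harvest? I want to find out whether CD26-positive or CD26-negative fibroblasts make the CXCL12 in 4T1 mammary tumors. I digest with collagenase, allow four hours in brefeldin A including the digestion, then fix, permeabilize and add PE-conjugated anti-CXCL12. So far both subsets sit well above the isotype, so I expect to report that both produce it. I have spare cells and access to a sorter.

Add a second tube from every tumor, and stain it for CXCL12 while the cells are intact and cold, fixing and permeabilizing only afterward. This measures chemokine stuck to the outside, which your current stain counts along with the internal pool. A fibroblast coated in its neighbors' CXCL12 will stay bright in brefeldin A and will beat the isotype.

Use identical antibody concentrations and settings, with a background control for each tube. After subtracting background from each subset's median, take the new tube's value away from the usual tube's value, and compare the subsets on that internal estimate. Fixation changes staining, so cross-check this unvalidated estimate by covering surface epitopes with the unlabeled clone before an internal stain.

Next, sort both subsets for Cxcl12 qPCR, because cells can also endocytose the protein. Include tumor cells and endothelium if you want to claim a main source. Report production where internal protein and transcript agree. Unequal capture has little documentation across tumor models, so let your own tubes show whether it matters in 4T1.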